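When you isolate RNA from bacteria treated with peptide conjugates of peptide nucleic acid (PNA), it is unsafe to assume that an extraction validated on untreated cells still works, or that altered rRNA bands reflect drug action in the cell. In Salmonella treated with Tat-PNA, hot formamide extraction gives a pronounced shift of the 23S and 16S bands despite column cleanup. Lysozyme and RLT buffer with the same columns give normal 23S and 16S bands. Targeting and scrambled conjugates both produce the shift, while water and free Tat do not, so those two controls miss the problem.

Validate the extraction on cells treated with each intact conjugate at its working dose, alongside water, free peptide and scrambled conjugate. To avoid the shift, use this procedure. Treat 4–5 × 10^6 cfu at 10^6 cfu/ml for 15 minutes, add RNAprotect Bacteria for 10 minutes at room temperature, and pellet at 21,100 × g for 20 minutes at 4°C. Incubate in TE, pH 8.0, with 0.5 mg/ml lysozyme for 5 minutes at room temperature, vortexing three times for 5 seconds. Add 3.5 volumes of RLT, then ethanol to 60%, and purify on miRNeasy columns. Run 60–100 ng on 6% polyacrylamide with 7 M urea in 1× TBE, and stain with SYBR Gold. This RNA is adequate for northern blots and RNA-seq.

Bound molecules can change RNA mobility without changing its length, so one possible explanation is conjugate remaining on the rRNA. Which extraction step matters is unknown: the guanidinium in RLT, rather than gentle lysis, may be what prevents the shift. Keep both steps, since the full procedure works either way.

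To check a different system, split treated and untreated cultures between your usual extraction and this one, and run all four on one denaturing gel. Keep your method if the rRNA bands align, and switch if only yours shifts them.

The shift occurs in dilute Salmonella Typhimurium SL1344 cultures with 10 μM Tat-PNA. Hot formamide remains suitable for untreated cells, and KFF and RXR conjugates at 5 μM give mostly similar patterns with either extraction, a difference from Tat that could reflect dose or carrier. Other species, doses, culture densities and extractions are untested, as are effects on RNA-seq or RT-qPCR, so assume neither safety nor failure.

By default, extract conjugate-treated bacteria with lysozyme followed by RLT, and inspect the rRNA on a gel for each intact conjugate.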